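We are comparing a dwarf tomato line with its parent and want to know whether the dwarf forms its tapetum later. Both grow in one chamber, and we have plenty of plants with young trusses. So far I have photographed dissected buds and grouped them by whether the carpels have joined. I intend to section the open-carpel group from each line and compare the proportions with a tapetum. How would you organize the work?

That comparison could show a delay merely because you picked younger buds from the dwarf. Open carpels may cover a long stretch of anther development, and the lines may also close at different speeds. Tobacco under short days has an inner tapetum roughly two days before fusion, though this is a tentative figure that you cannot assume for tomato.

Build a separate timeline for each line. Begin with intact plants, measuring corollas daily, and select a length R within exponential growth. When readings L1 and L2 on days t1 and t2 straddle R, the crossing day is t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1). Differences between neighboring flowers' crossing days are plastochrons. Keep a mean for each truss position, because one overall mean can distort ages. Successive flowers must have similar exponential growth rates, so check that their log plots are roughly parallel.

Next, harvest whole trusses from other plants. Find the youngest flower exceeding R, at position n with corolla length Ln, and measure its younger neighbor, Lnext. The truss's index is n + ln(Ln/R)/ln(Ln/Lnext). Multiply the fractional part by the plastochron between those flowers to estimate how long ago flower n passed R. Subtract successive plastochrons to place younger buds on that scale.

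The essential step is to examine both organs in each bud, from carpel initiation until after closure. Make dental impressions before fixing if you want surface views of the same specimens. In sections, record the inner tapetum, outer tapetum and fusion separately, checking whether touching tips still have distinct epidermises. Record pistil length too, from sections below 3 mm.

Finally, graph each character against length and against days since carpel initiation. Retain apparent mismatches, and abandon open carpels as a marker if they span tapetum formation. Base any claimed delay on age, since dwarfing may alter pistil size, and treat a difference of about a day cautiously unless your replicates resolve it.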